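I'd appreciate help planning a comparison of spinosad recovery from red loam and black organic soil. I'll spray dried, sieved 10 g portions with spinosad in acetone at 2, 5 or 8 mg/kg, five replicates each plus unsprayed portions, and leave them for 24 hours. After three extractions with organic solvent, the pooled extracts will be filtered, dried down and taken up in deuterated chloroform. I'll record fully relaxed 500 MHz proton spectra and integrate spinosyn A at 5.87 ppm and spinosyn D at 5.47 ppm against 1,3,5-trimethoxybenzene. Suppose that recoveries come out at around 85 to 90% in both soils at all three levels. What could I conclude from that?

Your portions contain 20, 50 and 80 µg of spinosad, so those recoveries correspond to roughly 17, 44 and 70 µg in the tubes. These are small amounts for NMR, particularly for the minor component, spinosyn D, so allow plenty of scans. With full relaxation and a known amount of trimethoxybenzene, the integrals convert directly to amounts.

With an unpurified extract, I would wonder whether soil compounds contribute to those integrals. Unsaturated lipids, for example, resonate at about 5.3 to 5.4 ppm, close to your spinosyn D peak. However, each portion of a given soil would contribute about the same background regardless of the dose. A background equivalent to just 4 µg of spinosad would add 20 percentage points to recovery at the lowest level, 8 at the middle and 5 at the highest. You would see apparent recovery fall as the dose rose, probably more steeply in the organic soil, which yields more extractable material.

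Your supposed result instead stays within about five points across a fourfold range in two very different soils. That leaves room for only about a microgram of background, too little to alter the conclusion. Your unsprayed portions also show directly what each soil contributes in those two windows, so the design already covers this.

You could conclude that the method recovers spinosad well and consistently, at about 85 to 90%, from both soils between 2 and 8 mg/kg, 24 hours after application. The remaining 10 to 15% represents material retained by the soil or lost during the holding period and workup. Report the mean and standard deviation of the five replicates for each soil and level. Under these conditions, the black organic soil gives no appreciably poorer recovery than the red loam, and the same procedure is suitable for both.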